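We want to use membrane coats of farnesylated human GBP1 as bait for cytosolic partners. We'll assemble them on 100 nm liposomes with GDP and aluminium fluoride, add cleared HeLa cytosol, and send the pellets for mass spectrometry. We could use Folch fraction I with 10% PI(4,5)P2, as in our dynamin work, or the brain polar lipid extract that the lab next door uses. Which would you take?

Your bait has to build itself in the tube, and it has more than one way of doing so. Proteins with a hydrophobic tail can sometimes shelter it by clustering together, bypassing the surface provided. Collect everything heavy and you'll recover plenty of protein either way.

With GBP1, those clusters are soluble polymers with the farnesyl groups inside. They would come down alongside bare vesicles, and your supposed coat partners would really be a mixture of polymer binders and lipid binders.

Experience with dynamin won't predict when this happens. GBP1 can remain largely in free discs and stacks beside Folch liposomes, and neither 10% PI(4,5)P2 nor 10% phosphatidylserine corrects it, despite the added charge. Polar extract supports stable coats, so take that. If you must use Folch, try adding 25% cholesterol, which restores binding by an unknown mechanism. The evidence is narrow and other groups' results vary, so test the borrowed extract before committing samples.

Mix 10 µM protein with 0.5 mg/ml liposomes in magnesium-containing buffer, and give it 10–15 minutes with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. In a labelled pilot, confirm that protein-to-lipid FRET rises, then titrate and use just enough protein to reach the plateau. Add cytosol once negative stain also shows fringes around the vesicles, with few discs between them.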